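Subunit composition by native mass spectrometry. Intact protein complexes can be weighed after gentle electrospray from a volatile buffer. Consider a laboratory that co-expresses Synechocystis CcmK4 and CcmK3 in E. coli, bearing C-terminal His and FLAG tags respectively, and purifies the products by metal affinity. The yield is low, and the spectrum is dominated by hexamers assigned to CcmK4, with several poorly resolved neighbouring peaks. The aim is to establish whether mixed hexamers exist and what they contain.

A spectrometer can weigh only what the purification delivers, so tag placement matters here as much as in a blot. C-terminally tagged CcmK4 appears to undergo proteolysis, which would add extra masses, and its recovery falls on co-expression with CcmK3. Same-end tagging also weakens the evidence of association. Retuning the instrument cannot correct these faults.

The sample should be remade with His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Before spraying, confirm intact bait on a gel and compare the eluate's FLAG signal with that from co-expressed His-tagged and FLAG-tagged CcmK4. Expect CcmK4 homo-hexamers together with mixed species, chiefly one CcmK3 to five CcmK4 and sometimes two to four. Isolate a mixed species and dissociate it into monomers to verify that both proteins occupy one hexamer. This does not prove incorporation into native shells.

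The preferred placement is supported by qualitative comparisons and is not universal. For a new pair, co-express the four combinations of termini beside a bait-only mixing control, and take forward the one with abundant, intact bait and the strongest partner signal.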